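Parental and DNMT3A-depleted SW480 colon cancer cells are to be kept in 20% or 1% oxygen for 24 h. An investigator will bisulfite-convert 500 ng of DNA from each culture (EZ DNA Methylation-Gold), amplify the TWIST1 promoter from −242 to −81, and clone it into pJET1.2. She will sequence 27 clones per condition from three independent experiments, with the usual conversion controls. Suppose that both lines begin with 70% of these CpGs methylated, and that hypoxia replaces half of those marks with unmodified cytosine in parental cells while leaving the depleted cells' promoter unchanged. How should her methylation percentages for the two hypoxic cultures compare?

Let's follow the bases through the chemistry. Bisulfite turns unmodified cytosine into uracil, which we read as T, while 5-methylcytosine survives as C. The method was established on genomic DNA in which protected cytosine could be taken to mean methylcytosine. It relies on complete conversion and on other protected bases being scarce. We have an ordinary input of human DNA, a short amplicon and conversion controls, so the first requirement is covered.

The second deserves a look, because 5-hydroxymethylcytosine also survives as C. If hypoxia merely oxidized the methyl marks to that form, we would see about 70% in both cultures and miss the change. But here the marks are replaced by unmodified cytosine, which converts normally, whatever intermediates came before. Could existing hydroxymethylcytosine inflate both readings? It would have to occupy a sizable share of these CpGs to matter, and it is generally scarce in cultured colon cancer cells, unlike in neurons. A small contribution would leave our comparison intact.

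We should also consider that each clone represents one molecule, whose CpGs tend to be methylated together. In the extreme of all-or-none molecules, 27 clones give a standard error of roughly nine percentage points per condition. That blurs the exact values, but our expected gap is 35 points.

So we expect about 35% methylation in hypoxic parental cells, half of the starting 70%, and about 70% in hypoxic DNMT3A-depleted cells. The depleted culture should read roughly twice as methylated, with both cultures in 20% oxygen staying near 70%.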